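You might decide that the human TRPM2 channel barely responds to peroxide, if you studied it with three HA tags on its tail. It reaches the cell surface, after all. But the untagged channel responds well. The tags probably disturb a domain needed for opening.

In NMR, a supposedly inert reference label can restrict a carrier protein's swinging arm, probably by sticking it to the protein's surface. The mass is exactly right. Each molecule passes an inspection while its attachment changes something the inspection never examined.

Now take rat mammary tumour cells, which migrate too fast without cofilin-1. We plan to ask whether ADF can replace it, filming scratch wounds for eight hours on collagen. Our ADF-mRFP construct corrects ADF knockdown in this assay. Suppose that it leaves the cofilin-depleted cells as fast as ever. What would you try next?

Ask what our inspection covered. Self-rescue is our surface delivery, our correct mass, and it never examined cofilin's work. The mRFP may leave ADF enough activity for one job only, making the paralogs look less interchangeable than they are.

So a failed cross-rescue needs repeating without the tag, however good the self-rescue. The channel can make do with a shorter tag, but we need none at all. Express knockdown-resistant, untagged ADF and cofilin-1, each with a separate fluorescent marker. Test both in both knockdowns, beside the fusion, unrescued cells and controls, and compare doses by immunoblot. If plain ADF restores normal speed, it can substitute at that level.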